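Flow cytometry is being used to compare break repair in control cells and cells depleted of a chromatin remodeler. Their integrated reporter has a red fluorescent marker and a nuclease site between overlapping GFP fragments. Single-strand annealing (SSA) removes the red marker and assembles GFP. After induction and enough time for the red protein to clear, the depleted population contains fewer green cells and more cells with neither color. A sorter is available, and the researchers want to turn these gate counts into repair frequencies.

A cytometer detects protein, whereas a repair pathway leaves its record in DNA. The calculation has to connect the two.

First, consider where an SSA cell can land. If it expresses enough GFP by the time of measurement, it enters the green-only gate. If expression lags or the locus is silent, the same DNA product lands in the dark gate.

Second, consider what else is dark. End joining that destroys the red marker without assembling GFP also gives a colorless cell. Calling the entire gate end joining therefore confuses different products, and acquiring more events cannot separate them.

Third, write the balance. With G green-only cells, D dark cells and T viable cells in total, the SSA fraction is (G + fD)/T, where f is the share of dark cells containing the annealed product. The familiar G/T silently sets f to zero and can be too low by as much as D/T.

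Fourth, measure f, which is the decisive step. Sort single dark cells from each condition, expand them without reporter selection, and sequence at least 10–20 clones alongside parental and green controls. Complete GFP with the intervening DNA removed establishes SSA. Accept end joining only on seeing its junction, and list failed amplifications as unresolved. Divide SSA clones by clones tested, remembering that unequal outgrowth could skew the sample.

Fifth, insert f and its binomial confidence limits into the balance, and correct for background using uninduced cells.

Sixth, test for delay independently of fluorescence. Quantify the assembled junction by qPCR over time, relative to each condition's late value. Compare this with cutting, measured across the nuclease site against an uncut locus, because later breaks give later products. Keep these curves separate from survival and junction type in the report.

The direct evidence for this error comes from limited work with a yeast growth marker. Its size in a fluorescent reporter has to be established from your own sorted clones.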